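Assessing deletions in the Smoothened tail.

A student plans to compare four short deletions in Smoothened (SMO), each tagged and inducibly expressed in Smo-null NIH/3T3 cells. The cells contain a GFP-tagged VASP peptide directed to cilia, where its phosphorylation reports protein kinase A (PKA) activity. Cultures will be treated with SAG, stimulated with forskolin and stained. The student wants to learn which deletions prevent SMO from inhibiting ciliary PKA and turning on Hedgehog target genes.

These are two questions, and each needs its own measurement. With SAG, wild-type SMO suppresses the reporter and induces Gli1, while A635S is impaired at both. The pseudosubstrate mutant W622A/R632A/R633A (WRR), however, suppresses the reporter and fails to induce Gli1. A deletion could likewise look functional under the microscope while being transcriptionally inactive. Results differ between laboratories, so the student should confirm these patterns in the cells at hand.

The design matters most. Measure both the reporter and Gli1 mRNA for every deletion, with and without SAG, beside null and wild-type cells. Use A635S as a control for impaired suppression, without assuming that it reaches the null level. Do not rely on WRR for that role. Verify that the expressing lines have matching ciliary SMO levels.

Next, calibrate the stimulation. In the absence of SAG, titrate forskolin to an intermediate response and confirm that the PKA inhibitor H89 blocks it. A working schedule is 100 nM SAG for 24 hours followed by 100 nM forskolin for 15 minutes.

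To quantify the images, segment cilia on GFP, subtract the surrounding background in each channel, and divide phospho-VASP by GFP. Examine the controls first. If SAG-treated wild type does not differ from null, the assay needs repair.

When a deletion's readouts agree, the agreement applies only to that construct and those conditions. When they disagree, first try a SAG titration beside wild type, recognizing that it has not been shown to expose partial defects. Even WRR's behavior is unexplained. It might reflect incomplete PKA inhibition or the loss of a separate step needed for transcription.

A deletion that lowers the signal without inducing Gli1 should therefore be reported with both results, and with no claim that it binds PKA normally or activates the pathway.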